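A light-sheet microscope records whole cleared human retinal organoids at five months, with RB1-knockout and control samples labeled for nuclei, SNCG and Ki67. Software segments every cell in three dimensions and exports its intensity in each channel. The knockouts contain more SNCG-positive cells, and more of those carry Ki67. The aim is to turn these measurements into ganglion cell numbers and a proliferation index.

The software counts whatever binds the antibody. In the knockout, that includes G ganglion cells and T tumor-like cone precursors that also express SNCG. If their cycling fractions are g and t, the exported count is G + T, and the apparent index is

A = (1 − c)g + ct, where c = T / (G + T).

Even when g is zero, A equals ct. Growth of T can thus raise both the count and the index while G falls. Imaging more cells cannot remove this bias, and a second ganglion marker may label T again.

Separating the terms requires a cone label measured within each segmented cell. Stain further organoids with CRX as a fourth channel. Estimate G from SNCG+CRX− cells and T from SNCG+CRX+ cells. Report G per organoid, c per genotype, and g as the Ki67-positive share of SNCG+CRX− cells. Check any remaining cycling candidates for the progenitor marker VSX2.

This correction has not been benchmarked. Verify that CRX staining reaches the organoid's center, labels tumor cells and spares control ganglion cells.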